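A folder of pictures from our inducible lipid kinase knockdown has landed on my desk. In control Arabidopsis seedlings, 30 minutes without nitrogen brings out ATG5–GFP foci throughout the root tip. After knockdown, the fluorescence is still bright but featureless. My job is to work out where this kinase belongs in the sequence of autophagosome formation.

What could produce these pictures? ATG5 might be soluble, or it might be piling up on countless membranes, each too faint to see. Choosing the first by eye could put the kinase a step too early.

So I need fractions from fed controls, starved controls and starved knockdowns, handled just like the imaged roots. I will grind them in cold, detergent-free sucrose buffer, clear twice at 1,600 × g for 15 minutes, keep an aliquot, and collect membranes at 137,000 × g for 20 minutes. Everything gets probed for ATG12–ATG5 and ATG18, with PIP2;7 and UGPase checking separation. My key number is pellet target/PIP2;7 in the knockdown divided by that in the starved control.

I also need ATG8–PE, resolved on a 13% gel with 6 M urea beside an atg5 null.

If my ratio drops while totals hold, recruitment or retention is implicated. If it holds or climbs while ATG8–PE drops, the kinase probably matters after binding, at or before lipidation. If neither drops, I will suspect assembly. Tiny stalled membranes would remain an inference without immunoelectron microscopy.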